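An emptied glass vial can contain more radioactivity than the liquid drawn from it. When micrograms of peptide are labelled for imaging, most may stay on the wall, even if the product prefers water. Surface-treated glass is used to limit the loss.

Beads that hold vesicles during RNA loading also keep some RNA for themselves. It partly withstands washing and is mistaken for cargo. Thus a solid included merely to hold a sample can acquire a signal of its own.

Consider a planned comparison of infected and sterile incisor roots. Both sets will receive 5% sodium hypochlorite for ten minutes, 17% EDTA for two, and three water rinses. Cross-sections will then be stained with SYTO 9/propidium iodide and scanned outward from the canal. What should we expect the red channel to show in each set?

Both sets expose abundant surface to a dilute label, so neither is sure to be blank. Dentin stands where the glass and beads stood, and retained dye, like retained RNA, would inflate the result.

The pattern is known from limited observation. Hypochlorite, compounded by EDTA, can make even sterile dentin stain red, probably through dye retention after erosion. Look for colour between tubules near the canal, narrowing to tubule walls and fading farther out. In infected roots, this mimics killing and can inflate red/total.

Use saline instead of hypochlorite when preparing the roots. Estimate treatment background from the sterile set at identical settings, depths and levels, since no standard correction exists. Where bacterial signal cannot be distinguished from it, measure killing by culture.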